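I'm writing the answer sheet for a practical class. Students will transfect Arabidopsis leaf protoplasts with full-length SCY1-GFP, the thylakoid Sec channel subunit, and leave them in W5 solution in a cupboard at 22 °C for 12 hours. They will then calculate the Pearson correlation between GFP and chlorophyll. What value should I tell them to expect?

Your exercise treats a protein's position at one moment as its destination. That holds only if transport has been running, since anything made but not forwarded collects along the route. Think of Cas13 guide RNAs from the U6 promoter, which are needed in the cytoplasm but mostly sit in the nucleus where they were made.

For your students, the stopping place will be the stroma. Expect a correlation near zero, with plenty of scatter, and reports declaring that SCY1 isn't a thylakoid protein.

The cupboard is responsible. SCY1 is imported in darkness, but needs light to reach thylakoids, probably because insertion draws on their proton motive force. Have each group put half its cells under the plants' growth lights for those 12 hours, and reverse the donors' light cycle so that this is their daytime. Those cells should give about 0.7. Keep the cupboard half to demonstrate import without thylakoid delivery, with stromal and envelope markers to identify the compartment, and put both values on the sheet.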